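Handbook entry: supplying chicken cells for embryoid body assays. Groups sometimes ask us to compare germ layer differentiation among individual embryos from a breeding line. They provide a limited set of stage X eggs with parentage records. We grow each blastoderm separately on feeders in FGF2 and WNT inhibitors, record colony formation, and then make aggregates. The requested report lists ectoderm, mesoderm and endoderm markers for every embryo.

1. Derive on inactivated STO cells, because embryos without colonies never reach the assay. Most should succeed on STO, whereas primary mouse embryonic fibroblasts lose roughly nine tenths to differentiation.
2. Include IWR-1, XAV-939 and 4 ng/mL FGF2. Pairing the inhibitors helps on STO but cannot compensate for primary feeders.
3. Check each feeder lot with expendable eggs, since this advice has had little independent testing.
4. Make aggregates early, because cultures survive only several passages.
5. Report failed derivations as untested, since they do not measure an embryo's differentiation potential.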